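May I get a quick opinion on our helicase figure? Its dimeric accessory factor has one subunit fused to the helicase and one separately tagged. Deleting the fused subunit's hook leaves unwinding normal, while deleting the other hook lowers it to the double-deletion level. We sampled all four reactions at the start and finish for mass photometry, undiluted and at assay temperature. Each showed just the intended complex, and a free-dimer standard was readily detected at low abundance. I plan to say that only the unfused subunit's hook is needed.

Go ahead with that statement. Normal activity can deceive when a mutant sheds its unfused subunit, creating wild-type dimers that might substitute for the missing hook. Your mass measurements show that every construct, including that mutant, stayed whole in the actual reaction.

Plot (mutant − double deletion)/(wild type − double deletion) for both single mutants, using unwinding rates with errors from independent preparations. Describe the fused subunit's hook as dispensable for unwinding under these conditions and the other hook as required, and cite the masses in the legend.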